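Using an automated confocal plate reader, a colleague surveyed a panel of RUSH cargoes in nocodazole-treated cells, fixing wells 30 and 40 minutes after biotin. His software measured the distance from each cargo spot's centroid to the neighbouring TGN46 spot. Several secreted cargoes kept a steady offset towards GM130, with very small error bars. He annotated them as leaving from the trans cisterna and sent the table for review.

Those annotations are premature. A centroid merges newly arrived cis cargo with cargo already in the trans-Golgi network (TGN), landing between them however many spots are measured. He should add wells chased for an hour or more and see whether the offset closes. He should also seek two pools by immunogold electron microscopy at the original times, and test whether soluble furin-site versions emerge fully cleaved while remaining mostly intact inside cells. Agreement would support TGN transit. Not every laboratory finds this, so he should verify it cargo by cargo.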